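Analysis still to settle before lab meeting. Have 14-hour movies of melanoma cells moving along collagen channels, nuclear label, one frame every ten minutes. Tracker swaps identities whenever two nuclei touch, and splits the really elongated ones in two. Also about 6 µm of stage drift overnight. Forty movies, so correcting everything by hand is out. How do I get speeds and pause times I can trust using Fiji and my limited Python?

I'd correct the drift, replace the detector, then validate on a small hand-tracked set, all in Fiji.

Drift comes first, using Correct 3D Drift on transmitted light or fixed landmarks, since registering on moving nuclei could subtract real migration. My 6 µm averages only 0.07 µm per frame, so tracking errors matter more.

Next I'll try TrackMate with StarDist, because spot detectors tend to split long nuclei. If splitting persists, thresholding or Cellpose retrained on a few corrected frames is my fallback. I'll use the LAP tracker with splitting and merging off, a linking distance just above the largest real step (perhaps 20 µm), two-frame gap closing, and area and intensity penalties.

Touching nuclei will remain ambiguous, so a short pandas script can cut tracks at contacts and divisions, drop two frames either side, and keep segments of at least two hours. I'll report the fraction lost per condition, since this favours isolated cells.

A pause can be three or more consecutive steps below a threshold set from stationary nuclei's jitter. Pauses cut off by track ends get flagged as incomplete.

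For lab meeting, I'll compare against 20 hand-tracked cells from three movies and check that conclusions survive halving or doubling the threshold. Then I can freeze the settings, run TrackMate Batcher and summarise by independent experiment.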